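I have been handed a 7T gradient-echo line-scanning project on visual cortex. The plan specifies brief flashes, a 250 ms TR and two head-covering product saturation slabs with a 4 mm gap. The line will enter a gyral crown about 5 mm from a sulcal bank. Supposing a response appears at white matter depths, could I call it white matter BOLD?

I would be trusting a drawn boundary to tell me where a signal came from. But saturation tapers off, over a longer distance the thicker the band, and a one-dimensional readout collapses everything left onto its axis. That bank runs alongside my white matter. Its active grey matter could appear at exactly those depths, so I couldn't make the claim yet.

I need the real width, which with product slabs can greatly exceed the gap. Our scanner might give 7–9 mm at +4 mm, or be one that needs overlap even for that. I'll acquire phase-encoded profiles at functional timing, with an unsaturated reference, and close the gap stepwise from +4 mm. Each step costs wanted signal, so I'll overlap only while the centre stays usable. If the bank still shows, I'll request thin, sharp inner bands and thick outer ones, aiming for about 4 mm.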